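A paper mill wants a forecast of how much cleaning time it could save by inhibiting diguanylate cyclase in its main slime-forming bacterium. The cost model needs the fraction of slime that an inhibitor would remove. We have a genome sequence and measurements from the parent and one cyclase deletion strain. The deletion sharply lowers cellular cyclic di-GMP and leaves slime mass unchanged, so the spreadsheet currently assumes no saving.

The forecast depends on which enzymes that deletion represents. Suppose two copies contribute amounts a and b. An extract measures P = a + b, while slime is some function S(a, b) that need not depend on the sum.

Deleting the major copy gives S(0, b). Fully inhibiting both gives S(0, 0). If slime depends on the minor copy, the deletion empties most of the pool and changes nothing visible, although the inhibitor would work. The forecast therefore needs the fraction 1 − S(0, 0)/S(a, b), which is still unmeasured.

To estimate it, find every cyclase by protein similarity. Measure slime and product separately in a mutant of each, retaining those with normal product, and combine mutations if no single one matters. Then treat parent and mutants with vehicle or an inhibitor verified against each isoform, at a dose that spares growth. Confirm the responsible copy by complementation, and enter 1 − (treated parent slime/vehicle parent slime) as the provisional benefit.

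Evidence for such divided roles is mixed across labs, so check it in this isolate and under mill conditions before promising savings.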